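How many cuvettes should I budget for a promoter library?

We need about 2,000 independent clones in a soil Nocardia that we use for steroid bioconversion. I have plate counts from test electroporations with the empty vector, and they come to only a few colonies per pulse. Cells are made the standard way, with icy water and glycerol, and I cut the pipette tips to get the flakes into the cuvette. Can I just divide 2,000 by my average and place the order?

Hold the order, because that average may mostly reflect how you washed the cells. Those flakes are aggregates, whose inner cells probably get little DNA and an uneven pulse. Icy washes can provoke this, and scaling up could commit you to hundreds of unnecessary electroporations.

Harvest a culture without icing it and divide it in two. Give one portion three water washes and one 10% glycerol wash at room temperature, and give the other your cold version. Examine both under a microscope, bring them to equal density, and chill them for the same brief period before pulsing. Include a no-DNA control and verify colonies by PCR.

Repeat on separately grown cultures, since the benefit is known from just one strain and has no dependable multiplier. Then budget from the better preparation. Clones per pulse equals colonies divided by the fraction plated, and the number of cuvettes is 2,000 divided by that figure, plus a margin for batch variation. Yields may remain modest even with a smooth suspension, so you might still need a smaller library.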